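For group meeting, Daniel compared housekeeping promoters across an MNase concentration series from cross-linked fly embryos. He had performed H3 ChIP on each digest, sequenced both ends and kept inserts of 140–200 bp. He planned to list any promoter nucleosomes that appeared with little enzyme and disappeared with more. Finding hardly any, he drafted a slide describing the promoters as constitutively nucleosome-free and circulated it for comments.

Daniel's search assumes that a fragile nucleosome survives his mildest treatment at full length. Such particles are typically cut internally by then, so his filter threw away the evidence. Simply removing it would leave a small minority of short reads buried among ordinary nucleosomes.

I would return to the unfiltered alignments and give fragments below 140 bp their own track at each concentration. The denominator for counts per million must be that track's total after size selection. Candidate positions should come from the mildest digest only.

A convincing candidate has at least five fragments. It also lies clear of ordinary nucleosomes or has at least four times as much normalized short signal as mononucleosomal signal in that digest. Its short signal should then decline steeply as enzyme increases, after allowing for GC content.

The replacement slide should overlay both size classes, showing whether a short-fragment peak fills the trough and later fades. If it does, he can report an unstable histone-containing particle, although he cannot tell an unwrapped nucleosome from a hexasome or remodeling intermediate.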